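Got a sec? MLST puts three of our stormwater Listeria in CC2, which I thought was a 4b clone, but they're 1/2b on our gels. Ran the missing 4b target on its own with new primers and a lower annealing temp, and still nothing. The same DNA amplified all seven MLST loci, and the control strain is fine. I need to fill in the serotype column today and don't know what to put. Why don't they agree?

They're probably 4b strains missing the PCR marker. Check your MLST results for ST782, a CC2 clone found in surface water that lacks ORF2110 (LMOf2365_1900) and so reads as 1/2b. You're right that CC2 is a 4b clone, but the PCR only reads proxy markers. IVb differs from IIb by that single band, and the gene isn't what makes the 4b antigen.

For today, enter "PCR profile IIb, serotype unconfirmed", with the ST and a note that 4b is suspected.

These are the explanations I'd consider, likeliest first:

- The isolates are 4b but have lost ORF2110 or, less likely, carry a very different version. That fits two primer sets failing on good DNA, and is almost certainly the answer if they're ST782.
- The MLST results were attached to the wrong isolates. Check the trace labels and allele calls, and if anything is doubtful, repeat both tests from one purified colony.
- They really are 1/2b, having exchanged their antigen genes. This is much less likely, and I'd want serology before reporting it.

I wouldn't optimise that PCR any further. The quickest independent check is slide agglutination with O antisera, in-house or at a reference lab, where factor V/VI supports serogroup 4 and I/II supports 1/2. The full O and H panels give the serotype.

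Genome sequencing should settle the cause. Ask them to assign serotype by core-genome MLST clustering with references of known serotype, because automated serogrouping uses the same markers as your gel and may just say IIb again. Have them inspect ORF2110 and its flanking genes, to tell true loss from an assembly gap, and the teichoic acid genes, including gltA and gltB. Sequencing will also show whether your three are one strain.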